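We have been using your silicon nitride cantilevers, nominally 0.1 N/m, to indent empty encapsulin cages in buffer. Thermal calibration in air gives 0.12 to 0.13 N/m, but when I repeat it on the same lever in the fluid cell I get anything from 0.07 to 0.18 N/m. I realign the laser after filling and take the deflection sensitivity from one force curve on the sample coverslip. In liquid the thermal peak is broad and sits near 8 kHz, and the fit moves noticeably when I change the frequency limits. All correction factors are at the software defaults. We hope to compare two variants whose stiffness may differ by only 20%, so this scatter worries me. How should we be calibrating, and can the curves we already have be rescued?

Keep each lever's air value and recalibrate only deflection sensitivity in liquid. Immersion doesn't change stiffness, but broad peaks fit poorly, and a 10% sensitivity error shifts the thermal result about 20%.

- After alignment and 20 minutes' settling, average ten curves on clean glass, since protein softens contact. Repeat whenever the laser moves.
- Match corrections to lever shape. Rectangular levers need about 0.817 overall with static sensitivity, applied once.
- Alternate variants using the same lever, aiming for 30 cages each across three sessions.

Your curves are probably recoverable. Reprocess with the air constant and averaged bare-glass slopes from the same alignment. Failing that, derive sensitivity from saved liquid spectra, fixing the spring constant and fitting a damped oscillator over consistent limits. Then recalculate cage stiffness, treating cage and lever as springs in series.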